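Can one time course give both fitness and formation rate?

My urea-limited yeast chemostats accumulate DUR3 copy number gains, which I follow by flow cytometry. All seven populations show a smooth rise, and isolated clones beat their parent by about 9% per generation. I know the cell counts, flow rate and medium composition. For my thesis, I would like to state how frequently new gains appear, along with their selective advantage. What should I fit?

You can get both by fitting a stochastic simulation of the chemostat, starting at inoculation and tracking urea, growth, mutation and outflow. At advantages around yours, the usual Wright–Fisher model gets fitness right but overshoots the rate about three- to fivefold, and its credible region misses. The correct effective population size won't rescue it, and agreement with your clones checks only fitness.

To keep Wright–Fisher, feed it simulated chemostat curves whose parameters you chose, calculate fitted rate over chosen rate, and divide your real estimate accordingly. Measure this yourself, since the quoted range has narrow support.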